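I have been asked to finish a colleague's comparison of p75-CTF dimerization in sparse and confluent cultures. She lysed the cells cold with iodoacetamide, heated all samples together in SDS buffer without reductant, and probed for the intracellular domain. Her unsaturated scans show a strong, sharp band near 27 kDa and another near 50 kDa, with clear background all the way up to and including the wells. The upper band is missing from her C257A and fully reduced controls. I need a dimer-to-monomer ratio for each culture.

A band ratio counts only protein that reaches the bands. Without reductant, p75-CTF can smear and lose monomer, probably through aggregation, which could exaggerate the dimer's share. If that were happening, I would rerun everything in 1% β-mercaptoethanol, which clears the smear while sparing the Cys257 dimer that the usual 5% can break. But these lanes have strong monomer and are clean up to the wells, so there is nothing to clear. I will use her scans, subtract background, divide dimer by monomer, and compare the identically prepared cultures.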